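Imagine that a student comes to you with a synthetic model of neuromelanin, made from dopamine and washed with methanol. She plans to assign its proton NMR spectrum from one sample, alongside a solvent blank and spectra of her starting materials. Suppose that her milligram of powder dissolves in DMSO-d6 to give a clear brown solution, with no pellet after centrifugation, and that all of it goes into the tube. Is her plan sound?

Think about when one spectrum misleads. With brain neuromelanin, little dissolves, so a minor soluble component can dominate the first extract, even after washing, and never appear in a solvent blank. There you extract the same pellet three times and compare spectra, remembering that what leaves need not be foreign and what stays need not be covalently bound.

But our student has no pellet. Her tube holds the whole sample in its true proportions, so nothing has been selectively enriched. Her plan is sound, and she should make the ordinary purity checks and assign her spectrum.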